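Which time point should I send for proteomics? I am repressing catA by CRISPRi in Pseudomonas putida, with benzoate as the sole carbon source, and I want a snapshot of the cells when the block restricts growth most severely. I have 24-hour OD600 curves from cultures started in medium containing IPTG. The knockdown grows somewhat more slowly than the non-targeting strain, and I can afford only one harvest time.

First rerun the curves, withholding IPTG until early exponential growth on benzoate, with more than three doublings left to dilute existing enzyme. Induction at inoculation may let poorly repressed cells take over, and you would be measuring their proteome. Waiting can nearly halve the minimum growth rate.

Fit ln(blank-corrected OD) against time in short sliding windows. Harvest where the slope bottoms out, provided the induced non-targeting strain still grows well at that density. Evidence for this timing is narrow, so run your original schedule alongside and sample whichever slows growth more.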